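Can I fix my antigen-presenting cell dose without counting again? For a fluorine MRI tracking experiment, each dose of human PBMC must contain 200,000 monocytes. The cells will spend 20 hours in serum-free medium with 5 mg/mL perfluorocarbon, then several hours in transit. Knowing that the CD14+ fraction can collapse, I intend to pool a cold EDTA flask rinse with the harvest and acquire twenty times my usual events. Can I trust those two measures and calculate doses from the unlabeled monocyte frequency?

Yes, the extra events will make your CD14+ frequency more precise, and twentyfold is a sensible starting allowance. One emulsion, at least, leaves human PBMC with only about 5–12% of the cultured unlabeled CD11b+CD14+ frequency under those conditions, despite similar overall viability. But a longer acquisition puts no monocytes in the syringe.

The rinse does need checking. It is the first thing to try, but it has not been shown to restore the yield. The cells might be stuck to the flask, but they could also have died or merely lowered their CD14.

Prepare labeled and unlabeled flasks from one donor, and harvest and ship them alike. Using counting beads, a viability dye, CD45, CD11b, HLA-DR and CD64, count live monocytes. Record CD14 too, but do not gate on it. If the counts match, verify that with additional donors. If labeling lowers the count, add the rinse and recount to see what it contributes.

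Then set each dose volume to 200,000 divided by the live monocytes per mL measured in the final labeled suspension.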